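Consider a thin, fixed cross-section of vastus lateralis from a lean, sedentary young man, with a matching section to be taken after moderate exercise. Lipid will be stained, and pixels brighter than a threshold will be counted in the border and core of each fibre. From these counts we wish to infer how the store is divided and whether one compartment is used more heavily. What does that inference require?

Assume, as a simple model, that stained area in each region is S = pT + B. Here T is true droplet area, p is the fraction detected, and B is other signal passing the threshold.

The border's share, S(border) / [S(border) + S(core)], rises if extra signal collects there or core droplets are missed. If p and B stay constant, the observed fractional loss is pΔT / (pT + B), so extra signal also dilutes depletion. Both answers can therefore depend on the stain.

In practice they do. The border holds nearly half the Oil Red O signal but just over a quarter of the BODIPY 493/503 signal, and Oil Red O may show no clear core loss where BODIPY does. Which term is responsible is unsettled, and noise could explain the depletion difference.

We therefore choose on performance: BODIPY detects more droplets and measures content more repeatably. Stain with it, image within a day, and compute 100 × S / region area for a 5 µm border and the core at uniform thresholds. Judge unequal use by the region-by-time interaction, and accept no peripheral preference from Oil Red O alone.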